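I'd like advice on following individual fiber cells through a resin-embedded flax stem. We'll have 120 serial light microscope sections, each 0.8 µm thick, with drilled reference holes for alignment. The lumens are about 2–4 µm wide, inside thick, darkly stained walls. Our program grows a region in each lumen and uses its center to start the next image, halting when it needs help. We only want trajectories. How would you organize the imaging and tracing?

Registering so many similar profiles would be the common worry, but your reference holes give you independent landmarks.

I'd give more thought to the handover between images. Where one detection launches the next, the object has to overlap its former center, and a narrow one can lose that overlap after very little change. Taking fewer looks can then create more repairs than it avoids.

Since you want only trajectories, it would be natural to photograph a fraction of the sections. But your lumens resemble the interiors of small myelinated axons, where that economy backfires, probably through slight drift and changing shape. Below about 4 µm, their failures per step outpace the reduction in steps, so doubling or tripling a 0.8 µm interval adds roughly 35% or 45% to total corrections. For flax, that remains a suspicion, and apparent straightness won't settle it.

Make every section your default. Begin with about thirty consecutive images, and choose lumens that fairly represent the narrowest. Trace that same set using all the images, then half, then a third, and add up the halts over the same length of stem. If flax shares the problem, the complete set should halt least. In that case, photograph and trace all 120 sections.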